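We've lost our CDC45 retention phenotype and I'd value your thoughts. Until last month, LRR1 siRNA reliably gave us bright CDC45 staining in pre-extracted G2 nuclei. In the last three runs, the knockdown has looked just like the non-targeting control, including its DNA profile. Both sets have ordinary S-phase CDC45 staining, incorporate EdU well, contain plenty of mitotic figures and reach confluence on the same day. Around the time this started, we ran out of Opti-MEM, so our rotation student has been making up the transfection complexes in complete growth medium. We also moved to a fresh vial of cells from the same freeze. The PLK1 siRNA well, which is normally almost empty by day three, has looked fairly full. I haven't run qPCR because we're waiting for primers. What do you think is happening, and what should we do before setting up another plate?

Your transfection has most likely stopped working because the complexes are being made in complete medium. Serum interferes with complex formation, although it's fine once they have formed. The full PLK1 well is the giveaway, since that control should kill regardless of LRR1 biology, and normal S-phase CDC45 shows the staining works.

Go back to Opti-MEM, or use plain DMEM without serum or antibiotics. Walk through the protocol with the student to check volumes and timing, and explain the serum-free step, since "serum compatible" on a datasheet is easily misread.

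Before another full plate, run a small test with PLK1 and non-targeting siRNAs at your usual concentration, comparing complexes made in serum-free and complete medium. Expect rounded cells by 24 to 48 hours and a nearly empty well by day three with serum-free PLK1 complexes. Add a serum-free LRR1 well for staining, and freeze knockdown and control pellets for qPCR later. You needn't wait for the primers.

If PLK1 still fails, try fresh transfection reagent and siRNA aliquots, then look at the new cells, checking seeding density and mycoplasma and comparing another vial. If PLK1 killing returns but CDC45 retention doesn't, replace the LRR1 siRNA and confirm knockdown. Treat the last three runs as failed transfections, which don't count against your phenotype.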